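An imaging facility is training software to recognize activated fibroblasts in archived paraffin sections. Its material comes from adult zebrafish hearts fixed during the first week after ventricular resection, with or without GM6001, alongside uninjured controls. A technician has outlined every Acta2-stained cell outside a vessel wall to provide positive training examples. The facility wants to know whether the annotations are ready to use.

**1. Would these examples teach the software to find activated fibroblasts?**

No, they would introduce errors in both directions. Activated fibroblasts would be missed, because after zebrafish resection they induce postnb and fn1a/b without detectable acta2 induction. Meanwhile, the additional Acta2+ cells under GM6001 would be accepted, although they lack a col1a2 fibroblast reporter. Renaming the class "myofibroblast-like" fixes neither error.

**2. How should the examples be prepared?**

Use sections with an independent fibroblast label, such as a col1a2 or tcf21 reporter. Include nuclei and fli1a, since endocardium transcribes col1a2 too. Annotate activation from increased postnb and fn1a/b within fibroblasts relative to uninjured hearts, and record fibroblast abundance. Relabel the existing outlines as interstitial Acta2+ cells of undetermined identity.

**3. How can the facility verify the mismatch?**

It should co-stain reporter sections for Acta2 and score around 650 cells per heart for both labels, excluding vascular smooth muscle. The fibroblast share is double-positive cells divided by all Acta2+ cells, and should be close to zero. Support comes from just one reporter and inhibitor, so a second fibroblast marker is needed for confirmation.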